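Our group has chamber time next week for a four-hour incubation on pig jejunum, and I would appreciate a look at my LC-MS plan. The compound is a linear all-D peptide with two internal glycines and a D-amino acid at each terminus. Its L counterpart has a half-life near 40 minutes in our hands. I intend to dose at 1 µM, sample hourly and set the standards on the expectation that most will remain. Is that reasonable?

The customary approach is to assume that an all-D peptide largely survives, and its weakness is that glycine has no D form. When a glycine sits unblocked at an end, brush-border peptidases may remove it, leaving a half-life only about twice that of the L peptide. Your glycines are internal, however, and both ends are D-residues. That weakness does not apply, so go ahead with your plan and do not derive an 80-minute half-life from your L data.

1. Prepare matrix-matched standards from about 0.1 to 1.2 µM. Quench them exactly as you will the samples, add an internal standard, and confirm that the diluted signal is adequate.

2. Take a sample just after dosing and mixing, then at one, two, three and four hours. Record any buffer you replace so that you can correct for dilution.

3. Include a tissue-free chamber at the same dose. This will show whether peptide is sticking to the apparatus.

4. If you run the L form to demonstrate active peptidases, give it earlier samples and lower standards. With a 40-minute half-life, only about 2% will be left at the end.

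5. Divide each corrected concentration by the starting measurement. If the values stay level within assay precision, report the percentage recovered at four hours. A nearly flat line cannot support a precise half-life.

6. Examine the first run before committing the remaining tissue. Experience with D-peptide stability differs from lab to lab, so your own recovery is the check that counts. Should there be a clear decline, compare it with the tissue-free chamber and look for fragments before calling it digestion, since tissue uptake is also possible. If ln(concentration) falls linearly with time, the half-life is −0.693/slope.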